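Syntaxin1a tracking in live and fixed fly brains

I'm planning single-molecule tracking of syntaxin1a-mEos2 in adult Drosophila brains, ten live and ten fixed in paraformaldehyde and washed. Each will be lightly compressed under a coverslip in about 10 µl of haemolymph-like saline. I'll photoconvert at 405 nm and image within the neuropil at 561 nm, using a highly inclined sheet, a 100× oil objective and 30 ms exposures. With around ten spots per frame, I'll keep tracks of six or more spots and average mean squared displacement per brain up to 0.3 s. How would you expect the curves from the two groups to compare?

What will my camera actually respond to? It will record red spots that stay in focus long enough to be linked over at least six frames, about 0.18 s. Their apparent displacement combines molecular motion, localisation error and any movement of the specimen.

I first wonder whether fluorescent particles in the saline could supply the moving tracks. A free protein would diffuse a few micrometres in one exposure and blur away. Even a 100 nm particle would move roughly half a micrometre per axis per frame and usually leave focus before giving six positions. To dominate the average, such particles would also have to be common inside densely packed neuropil, where I am focusing. That seems unlikely, and both groups sit in the same saline. Spots appearing in response to 405 nm light and bleaching in single steps would confirm that I am seeing mEos2.

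Next I consider whether live tissue could creep under the coverslip while stiffer, fixed tissue stays still. To rival membrane diffusion over 0.3 s, it would have to move at several hundred nanometres per second, which would be obvious as spots travelling together. Ordinary settling is much slower. If syntaxin were immobile in life, I would see two low, nearly flat curves.

Could fixation fail to provide that floor? Paraformaldehyde leaves some membrane proteins partly mobile and adds background, but syntaxin has a large cytoplasmic domain and many partners to crosslink. At ten spots per frame, false links should also be uncommon.

I therefore expect the live curve to rise clearly above the fixed one, bending towards a plateau because syntaxin mixes free diffusion with confinement in clusters and small terminals. As a rough estimate, it might reach several hundredths of a square micrometre by 0.3 s. The fixed curve should stay low and nearly flat, slightly above zero because of localisation error, and I would read the gap as real syntaxin1a mobility.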